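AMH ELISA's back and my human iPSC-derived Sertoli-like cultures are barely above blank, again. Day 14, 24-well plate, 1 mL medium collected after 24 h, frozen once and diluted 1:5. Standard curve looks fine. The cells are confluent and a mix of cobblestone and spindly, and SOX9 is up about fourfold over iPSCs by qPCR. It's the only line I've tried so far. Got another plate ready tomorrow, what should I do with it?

Use tomorrow's plate to find out whether you have Sertoli cells at all, while collecting a more concentrated supernatant. My best bet is that few cells have reached that fate. Fourfold SOX9 over iPSCs is weak evidence, since many lineages express it, and the mixed morphology suggests a mixed culture. Your collection also dilutes whatever AMH is there.

Give several wells 300 to 400 µL of fresh medium for 48 hours, with PBS in any empty wells to limit evaporation. Spin the supernatant and assay it neat and at 1:2, if the kit allows. Include unconditioned medium, medium spiked with AMH standard, and a known positive such as the kit control. Check that the kit detects human AMH in a suitably low range. Any leftover undiluted supernatant is worth running neat now.

After collection, take RNA from half those wells for AMH, NR5A1, WT1, GATA4, SOX9, DHH and FOXL2, ideally against fetal or prepubertal testis RNA, since adult testis expresses little AMH. Fix the rest and stain for SOX9 with NR5A1, and for AMH. The proportion of double-positive nuclei is your most useful number.

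If NR5A1 and AMH transcripts are barely detectable, the differentiation is failing before gonadal specification, and longer culture is unlikely to rescue it. If NR5A1 is present with little SOX9 or with FOXL2, work on the testis induction step, starting with fresh FGF9 and its timing. A few convincing AMH-positive patches mean low efficiency. If staining is widespread but the ELISA stays blank, poor spike recovery indicates medium interference, while good recovery suggests concentrating the supernatant with a 10 kDa spin filter.

If identity is the problem, run a second, karyotypically normal 46,XY line alongside yours, titrate the initial CHIR dose and seeding density if your protocol uses it, and check WT1, GATA4 and NR5A1 midway. Should both lines fail, inducible NR5A1 and GATA4 expression is a reasonable fallback.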